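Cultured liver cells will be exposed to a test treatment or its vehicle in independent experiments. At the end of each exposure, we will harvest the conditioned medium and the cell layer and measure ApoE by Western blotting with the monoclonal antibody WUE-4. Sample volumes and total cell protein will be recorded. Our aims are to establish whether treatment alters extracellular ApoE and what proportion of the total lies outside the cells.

**Primary readout.** All estimates of amount will come from neuraminidase-treated samples. Sialylation suppresses the WUE-4 signal, can be heavier in medium than in cells, and may change with treatment. Untreated lanes could therefore understate the extracellular proportion, create a false decrease or hide an increase.

**Processing.** Cells will be lysed in 1% Triton X-100 with protease inhibitors. Each lysate and medium will be halved for incubation with broad-specificity neuraminidase or buffer, initially for one hour at 37°C. Both halves will then be denatured and run in adjacent lanes.

**Acceptance.** We will require collapse of the upper bands, no added signal with further digestion, a blank enzyme-only lane and linear detection.

**Calculations.** Summed digested signals, scaled to the whole culture, will give M for medium and C for cells. We will compare M per unit of cell protein between groups and report M / (M + C). Digested-to-mock gains will accompany every result, because the evidence is too narrow to supply a standard correction.

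**Reporting.** Medium values will be described as net accumulation. Key differences will be verified by mass spectrometry of unglycosylated peptides.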